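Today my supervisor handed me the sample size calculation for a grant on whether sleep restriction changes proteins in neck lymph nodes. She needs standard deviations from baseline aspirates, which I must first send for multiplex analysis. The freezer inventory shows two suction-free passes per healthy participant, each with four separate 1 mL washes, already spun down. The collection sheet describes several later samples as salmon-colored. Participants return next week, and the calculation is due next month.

The required enrollment scales with variance, so doubling the standard deviation roughly quadruples it. My instinct was to submit pass one, but erratic recovery from microliters of fluid, diluted around a hundredfold, could masquerade as biological spread. The second pass generally yields more protein and more uniform profiles. I will therefore submit its first wash, leave out the weaker later washes, and specify that same tube in the grant.

The salmon-colored samples stay in. When participants return, I will fill matching needles with finger-prick blood, expel each with 1 mL of PBS, spin at 400 g for five minutes, and freeze at −80°C. Applying a single detection rule, I will favor endpoints measurable in aspirates but absent from these controls. That supports enrichment, although it cannot establish a brain origin.

Because the case for pass two rests on sparse evidence, I will also run some first washes from pass one, comparing abundance, correlation between participants, and counts of proteins absent from blood. Only then will I estimate the standard deviations.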